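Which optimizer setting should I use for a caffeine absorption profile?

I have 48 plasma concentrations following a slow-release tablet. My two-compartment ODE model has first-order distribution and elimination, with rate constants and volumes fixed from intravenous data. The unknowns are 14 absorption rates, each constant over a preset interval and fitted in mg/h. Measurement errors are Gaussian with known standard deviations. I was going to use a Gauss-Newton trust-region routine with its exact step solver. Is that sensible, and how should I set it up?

Best answer: Yes, use the exact solver.

There is reason to avoid it when fitting poorly identifiable, nonlinear kinetic models with approximate Hessians. There, solving only in the plane of the gradient and Newton direction usually gives more successful starts per gradient evaluation, even ignoring algebra costs. The likely explanation is that exact steps are more exposed to Hessian errors, such as unhelpful negative curvature from SR1.

Your unknowns, however, are inputs to a fixed linear system. Predictions are linear in them, so your objective is a convex quadratic and Gauss-Newton describes it perfectly. Proceed as usual:

1. Simulate with all absorption rates at zero to get the baseline c₀, including any caffeine present before dosing.
2. Simulate a unit input in each interval from empty compartments. Put the concentrations at your sampling times into the columns of A. Predictions are now c₀ + Au, where u holds the rates.
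3. Form the residual r = c₀ + Au − y, where y holds your measurements, and set W = diag(1/σ²).
4. Supply the objective ½rᵀWr, gradient AᵀWr and Hessian AᵀWA. Require u ≥ 0.
5. Run the exact solver from a plausible positive guess until it converges. Every local minimum is global, so a second start is just a numerical check.
6. Confirm that the quadratic's predicted decreases match the actual ones. A substantial mismatch points to a coding or numerical problem.
7. Inspect the residuals and the singular values of W½A, meaning A with each row divided by its σ. Very small values indicate combinations of rates that your sampling cannot resolve, so consider merging intervals.

Revisit the choice if you later estimate the disposition constants too. Results on the two solvers are mixed across groups, so you would then run both from identical starts and compare successful runs, in total and per gradient evaluation.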